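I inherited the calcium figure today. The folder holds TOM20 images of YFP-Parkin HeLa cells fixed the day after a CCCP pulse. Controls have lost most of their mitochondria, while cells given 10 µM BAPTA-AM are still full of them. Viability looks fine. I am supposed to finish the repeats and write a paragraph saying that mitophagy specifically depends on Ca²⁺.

I should choose the dose by autophagic flux before repeating anything. At 10 µM, BAPTA-AM can halt general autophagy in living cells, which would produce these same pictures. I'll blot vehicle, 2.5, 5 and 10 µM samples, each ± CCCP and ± bafilomycin A1 (200 nM, 2 h). Flux is loading-normalized LC3-II with bafilomycin minus that without. Only retention at a dose with near-vehicle flux can support my paragraph. I'd bet on 5 µM, but that figure comes from Parkin-expressing RPE1 cells, so my HeLa blots must decide.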